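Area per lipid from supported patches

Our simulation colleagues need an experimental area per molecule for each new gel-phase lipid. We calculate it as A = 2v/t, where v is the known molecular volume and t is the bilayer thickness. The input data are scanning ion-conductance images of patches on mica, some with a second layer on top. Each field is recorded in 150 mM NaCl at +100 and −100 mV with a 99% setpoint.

1. Take t from the step between the first and second bilayers. Their surfaces carry identical charge, so the pipette's standoff cancels. A step down to mica includes a standoff difference of up to several nanometres, and doubling t would halve A.
2. Do not substitute the mean of the two patch-to-mica heights. Standoff is greatest near zero charge and shrinks for either sign, so strongly charged surfaces still look too low after averaging.
3. Level and align the images, then subtract the +100 mV image from the −100 mV image. The stacked step should disappear, which confirms matching charge. The remaining patch-to-mica difference Δh, in nm, gives a charge contrast of about 5.8 Δh mC/m² under these conditions.
4. If a preparation has no stacks, measure it by atomic force microscopy at about 100 pN, because mechanical contact avoids the current-dependent standoff.
5. Calculate A and carry the height uncertainty through. An uncertainty of 1 nm in a 5 nm bilayer becomes about 20% in area, which may be too coarse to distinguish similar lipids.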